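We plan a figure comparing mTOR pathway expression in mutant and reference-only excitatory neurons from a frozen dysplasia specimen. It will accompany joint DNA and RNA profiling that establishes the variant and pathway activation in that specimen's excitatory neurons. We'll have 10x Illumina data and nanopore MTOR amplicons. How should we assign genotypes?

Calling mutants across many nuclei lets occasional errors pile up. Barcode matching alone can put mutants into unaffected lineages, possibly through chimeras or tag errors, which is why discovering carrier types requires molecules corroborated by Illumina reads.

For that mistake to arise, however, the calls must be deciding who carries the variant. Your joint profiling settles that, along with the direction of the effect. You are comparing expression within a known carrier type, where permissive calls are appropriate because they retain more nuclei.

Match long reads to retained cell barcodes, form quality-weighted consensuses for each molecule, and combine them per nucleus with a Bayesian genotyper. Then compare the groups, describing the second as reference-only because it includes undetected mutants.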